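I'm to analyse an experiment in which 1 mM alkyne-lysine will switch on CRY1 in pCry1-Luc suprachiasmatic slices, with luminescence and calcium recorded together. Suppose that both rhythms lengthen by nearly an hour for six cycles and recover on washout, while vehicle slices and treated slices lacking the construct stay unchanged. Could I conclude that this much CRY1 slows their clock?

People will ask about luciferase lag, but a fixed delay can't stretch six successive cycles.

What I want to know is whether a labelled protein is speaking for an unlabelled one, since a tag can hamper its carrier. A fluorescent protein fused straight onto a light-driven pump can silence it in frog eggs. Something comparable may explain why PER2::Luc slices, with luciferase on CRY1's partner, barely respond at this dose.

In pCry1-Luc, though, luciferase is made as a separate protein, and PER2 is untouched. I'd be measuring the response directly, with persistence, reversal and a second readout all agreeing. I could draw the ordinary conclusion that induced CRY1 slows these clocks, and report the lengthening against vehicle as measured.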